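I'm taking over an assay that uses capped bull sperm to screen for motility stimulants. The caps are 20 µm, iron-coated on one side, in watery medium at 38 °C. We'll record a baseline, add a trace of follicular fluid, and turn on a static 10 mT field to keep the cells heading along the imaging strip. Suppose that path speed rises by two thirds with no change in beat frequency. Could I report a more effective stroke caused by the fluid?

Between my two readings, the way the swimmer is held changes along with its chemistry. A biological oscillator feels its mechanical surroundings, so even a restraint added for easier viewing can act as a treatment.

Here that second treatment is the magnetic alignment of the head, and it is known to push in the direction I'm hoping for. On its own, 10 mT can make these capped cells about 1.6–1.7 times faster at constant frequency, probably because a head that yaws less changes the wave behind it. An inert sample could give exactly the supposed result, and I'd call it a stimulant.

I couldn't credit the fluid, then. Nor will I just divide by 1.7, because that figure is too loosely established to reveal a modest drug effect. I'll record with the field off and on before the addition, repeat both afterwards, and run a medium-only addition alongside. Three seconds at 500 frames per second will give frequency and distance per beat. I'll attribute to the fluid only a gain that appears at the same field and exceeds the one with medium alone.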